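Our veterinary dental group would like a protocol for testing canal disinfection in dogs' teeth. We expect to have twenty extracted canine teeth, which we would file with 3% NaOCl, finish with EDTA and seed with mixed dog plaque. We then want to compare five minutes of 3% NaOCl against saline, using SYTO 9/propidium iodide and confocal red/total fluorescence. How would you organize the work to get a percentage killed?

The most important change is to take NaOCl out of the filing stage. In extracted human roots, dentin prepared with NaOCl and EDTA fluoresces red after staining even when nothing has been inoculated. That adds to red/total fluorescence and can pass for killing. The effect is known in human dentin, and I would plan for dog dentin to behave likewise, since changing the irrigant costs almost nothing.

1. Prepare all twenty teeth with saline between files. Remove the smear layer with sonically activated 17% EDTA, then rinse with ultrapure water. Keep bleach out of cleaning and storage too. Human dentin prepared this way still supports colonization.

2. Sterilize the teeth and set some aside uninfected, for example three per treatment. Seed the other fourteen, and hold the uninfected teeth in sterile medium for the same period.

3. Give infected and uninfected teeth exactly the same five-minute treatments. You need these controls despite the new preparation, because background also shows up in EDTA-prepared human roots that meet NaOCl only as the test irrigant, though that rests on unquantified observation.

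4. Split the teeth. Sample dentin from one half of each infected tooth for culture straight away, and keep the other half for imaging.

5. Image the uninfected halves before and after staining, at the settings you will use for infected ones. Expect more red in the stained NaOCl controls than in the saline controls. An excess already present before staining suggests autofluorescence, while one that appears only afterward suggests bound dye.

6. Account for that red before scoring. There is no standard rule, and I would first try using the controls to estimate background at matching distances from the canal and exclude it. Then calculate bacterial red/(bacterial red + green) for each tooth.

Report that corrected fraction for NaOCl against saline where cells stand clear of the dentin, and use the reduction in colony counts as your measure of killing where they do not.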